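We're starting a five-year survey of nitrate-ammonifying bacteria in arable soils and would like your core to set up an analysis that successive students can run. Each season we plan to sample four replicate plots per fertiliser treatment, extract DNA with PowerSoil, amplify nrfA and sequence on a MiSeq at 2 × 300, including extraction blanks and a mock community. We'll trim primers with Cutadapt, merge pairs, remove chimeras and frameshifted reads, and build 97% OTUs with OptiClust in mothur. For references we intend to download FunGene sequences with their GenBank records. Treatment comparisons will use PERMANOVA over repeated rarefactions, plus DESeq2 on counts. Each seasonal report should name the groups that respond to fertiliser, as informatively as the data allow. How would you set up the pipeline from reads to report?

A soil sequence has to survive trimming, join a stable group and acquire a defensible name before it can appear in a report. Common nrfA primers give products shorter than 300 bases, so reads can run into the opposite primer and adapter. Cutadapt already handles this when both ends are specified. Frameshift filtering should discard few genuine sequences, because Illumina errors are mostly substitutions and natural length variants preserve the reading frame. Extraction and primer biases limit coverage, but a constant protocol still supports comparisons of relative abundance.

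Clustering poses a more persistent risk. OptiClust builds groups from whichever sequences are present, so a variant can change companions and labels between seasons. A sustained fertiliser response could then look like a succession of unrelated responders.

Naming can also lose information. Functional gene collections contain many environmental sequences labelled only as uncultured bacteria. These may win a best-hit search and hide a slightly more distant, identified relative. Discarding them would sacrifice something too, since their GenBank records often give the source habitat. Conversely, borrowing the nearest isolate's species name would overstate the evidence, particularly for a gene that can move horizontally. FunGene's continued availability cannot be assumed, so the download belongs in the project archive.

The proposed sequence of trimming, merging, filtering and clustering should stand, followed by rarefied PERMANOVA and DESeq2 on unrarefied counts, with two additions. First, maintain a permanent OTU catalogue, fitting later seasons with open-reference OptiFit and giving unmatched clusters new identifiers. Second, annotate against a frozen, versioned protein reference tree that distinguishes identified organisms from environmental records. Each responder would then be reported with its identifier, effect size, deepest supported clade, nearest named relative with percentage identity, and the habitats of close environmental matches. Unstable groups and uninformative names both seem likely without these steps, although some abundant responders will probably remain unnamed at genus level even with them.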